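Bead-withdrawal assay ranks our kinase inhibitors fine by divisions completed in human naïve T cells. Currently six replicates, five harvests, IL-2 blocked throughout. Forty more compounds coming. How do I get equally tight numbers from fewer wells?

I'd aim for triplicates at two harvests, taking you from 30 wells per condition to six. Test that first by subsampling your existing runs and comparing rankings and confidence intervals. Halving replicates raises the standard error from well noise by about 40%, but that matters little if donor variation dominates.

- Put one harvest where the vehicle control first plateaus and another a day or two later, while viability is good. This helps separate slower division from fewer total divisions.
- Keep six vehicle wells and a reference inhibitor on each plate, match DMSO throughout, and report differences from vehicle within each donor.
- Use the same three frozen donors for all compounds. If drugs go in after bead removal, split one activated pool per donor.
- Collect at least 2,000 live events per well with counting beads, so toxicity doesn't pass for inhibition.
- Divide each peak's count by two to the power of its division number before averaging, so prolific cells don't dominate.

If cell loss makes the later harvest noisy, try 31.6 U/mL IL-2 at replating alongside 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. With CD25 blocked, this can preserve cells without extending division. First check that vehicle division and a few known rankings match blockade alone, since inhibitors of IL-2 signalling could cancel the rescue.

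At one concentration, forty compounds need 240 wells per donor plus controls, down from 1,200. If subsampling shows that two harvests are too few, duplicates at three harvests cost the same. Save the full time course for close calls and compounds whose cells are still dividing at the last harvest.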